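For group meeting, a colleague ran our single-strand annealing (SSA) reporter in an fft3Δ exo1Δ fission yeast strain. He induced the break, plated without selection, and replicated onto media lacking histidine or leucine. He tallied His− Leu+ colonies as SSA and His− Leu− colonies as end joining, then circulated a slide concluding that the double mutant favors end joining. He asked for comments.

The conclusion is premature, because a Leu− replica can come from a colony that completed SSA. Potentially his whole end-joining category is misfiled. He should go back to the unselected colonies and sequence across the reporter in at least 10–20 double negatives per strain, with parental and Leu+ controls. The share showing restored LEU2 and the expected deletion belongs under SSA. Only end-joining junctions justify his label, and amplification failures justify neither. Timed qPCR of the repair product, interpreted against cutting curves, would then reveal whether annealing is merely delayed.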